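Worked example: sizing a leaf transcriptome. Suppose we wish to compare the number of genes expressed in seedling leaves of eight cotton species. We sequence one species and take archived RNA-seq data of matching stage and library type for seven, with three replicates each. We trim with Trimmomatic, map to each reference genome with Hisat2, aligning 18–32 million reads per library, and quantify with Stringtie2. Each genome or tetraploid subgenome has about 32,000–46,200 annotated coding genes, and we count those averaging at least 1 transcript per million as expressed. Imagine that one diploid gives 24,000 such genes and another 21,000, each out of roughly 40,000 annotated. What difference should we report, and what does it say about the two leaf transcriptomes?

A leaf transcript must survive extraction, enter the library, be sequenced, map to an annotated gene and clear the threshold. Matching stage and library type makes the early losses broadly comparable, and common trimming treats the reads alike.

At sequencing, rare transcripts can be missed, so unequal depth might alter the count. However, an average-length transcript at 1 transcript per million (TPM) receives roughly 18–32 reads per library, or half as many fragments if paired reads were counted separately. Across three replicates, that is ample for detection. Sampling moves borderline genes in both directions, and those missed altogether lie mostly far below the cutoff. Depth is therefore very unlikely to create a net gap of 3,000.

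At mapping, transcripts from unannotated genes are left out, while split gene models can be counted twice. Using each species' own reference avoids divergence losses, and the similar annotation totals give no reason to suspect thousands of one-sided errors.

At normalisation, abundant photosynthetic transcripts take a share of the million and depress every other value. If roughly 1,500–2,500 genes cross the cutoff per twofold shift, explaining the whole gap requires about a two- to fourfold depression. Dominant transcripts would have to rise from, say, 30% of the total to 65% or more. Differences between source laboratories could contribute something, but so large a shift is unlikely in matched leaves and libraries.

The difference to report is about 3,000 genes at a mean of at least 1 TPM, or 24,000 against 21,000. That is about 14% more genes, and 60% against 52.5% of the annotation, a gap of 7.5 percentage points. Both leaves express over half their coding genes, and the first has a moderately broader expressed repertoire under the sampled conditions. Because TPM is relative, this does not measure total RNA per cell.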